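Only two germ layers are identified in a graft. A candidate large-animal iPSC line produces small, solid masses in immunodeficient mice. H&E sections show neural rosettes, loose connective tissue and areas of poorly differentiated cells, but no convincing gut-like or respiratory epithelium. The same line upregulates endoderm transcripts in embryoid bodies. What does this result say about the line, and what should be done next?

The line shows differentiation capacity, but this graft does not establish pluripotency. Rosettes support ectoderm, although even mesoderm is uncertain because loose connective tissue may be mouse stroma. The embryoid body transcripts suggest that endoderm is possible, but could reflect extraembryonic endoderm.

My best bet is incomplete reprogramming with persistent transgene expression, which is common in large-animal lines and fits the poorly differentiated areas. Next come grafts too small or young to mature, then endoderm missed in sectioning, and finally an abnormal or lineage-biased clone.

I would work in this order.

1. Cut further levels every 100 to 200 µm through the existing blocks, saving unstained sections. Stain for FOXA2 and SOX17 alongside cytokeratin, since FOXA2 also marks neural floor plate and SOX17 marks endothelium. Add desmin for muscle, and use fetal tissue from the same species as a positive control.
2. Confirm donor origin with a species-specific antibody or in situ probe, especially for the supposed mesoderm.
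3. Stain for OCT4 and run transgene-specific RT-qPCR on cultures, embryoid bodies and any frozen graft. Persistent transgenes with OCT4-positive nests point to blocked differentiation, whereas silent transgenes with maturing tissue favour inadequate time or sampling.
4. Check the karyotype and try directed endoderm differentiation. Start with 100 ng/mL activin A for three to five days, adding 3 µM CHIR99021 on the first day, and look for SOX17 and FOXA2 in the same nuclei.
5. If those results are satisfactory, repeat with about five million cells in 50% Matrigel in NSG mice, allowing twelve to sixteen weeks within humane limits. Include two independent clones. The kidney capsule is a good alternative if subcutaneous grafts stay small.

If transgenes stay active or the karyotype is abnormal, change clones or rederive before using more mice. Finding donor-derived endoderm and mesoderm would complete the three-layer result. Until then, describe the cells as iPSC-like, with incomplete differentiation in vivo.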